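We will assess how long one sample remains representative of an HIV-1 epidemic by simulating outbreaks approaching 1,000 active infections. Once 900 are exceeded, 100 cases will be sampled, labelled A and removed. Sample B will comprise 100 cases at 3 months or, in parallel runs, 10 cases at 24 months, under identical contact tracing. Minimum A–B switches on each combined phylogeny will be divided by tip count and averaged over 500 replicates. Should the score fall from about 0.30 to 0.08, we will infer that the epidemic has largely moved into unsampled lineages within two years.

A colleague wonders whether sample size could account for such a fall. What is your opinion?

Counting minimum label switches comes from tests of mixing between populations on a tree. Comparing such counts per tip works when the groups have similar proportions in every tree, because the count is limited by the rarer label. This design changes those proportions from 100:100 to 100:10.

At three months, a score of 0.30 across 200 tips means 60 switches, against a ceiling of 100. At 24 months there can be at most ten switches, since each B tip can be explained by one change on its own branch. The highest possible score is therefore 10/110, or 0.091. Even perfect mixing would produce nearly the whole proposed fall, and averaging 500 replicates cannot remove that bias.

A score of 0.08 corresponds to about 8.8 switches for ten B cases, meaning that most sit separately among A lineages. If the epidemic had moved into a few unsampled lineages, B cases would cluster and need far fewer switches. Dividing by the size of B is not a full remedy, however, because ten sparse cases have fewer chances to neighbour one another than 100 do.

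The colleague is right: sample size could account for essentially all of the fall, and the inference would be unsupported. Use the same B size at both times, either by sampling 100 at 24 months or by rerunning the three-month sampling with ten under the same tracing. Compare each count with label permutations on its own tree. Only a decline that survives this matching would indicate lost representativeness.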